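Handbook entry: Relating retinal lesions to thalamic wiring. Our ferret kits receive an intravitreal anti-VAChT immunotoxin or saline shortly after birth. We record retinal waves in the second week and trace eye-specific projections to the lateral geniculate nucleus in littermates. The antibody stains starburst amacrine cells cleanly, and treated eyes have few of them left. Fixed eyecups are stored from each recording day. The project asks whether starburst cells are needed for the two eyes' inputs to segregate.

Before interpreting the projections, find out which cells the injection removed. Clean staining shows where an antibody binds in fixed tissue, while death depends on uptake and vulnerability in the living eye. Horizontal cells can be depleted as severely as starburst cells even when most ganglion cells survive and photoreceptors look normal.

1. Cut vertical sections from eyes fixed at the recording age, matching eccentricity between groups. This exposes every layer and lets one eye supply several stains.

2. Stain for ChAT to count starburst cells, and give the second stain to calretinin or calbindin. This choice matters most, because it brings horizontal cells into view. In ferret, calretinin labels A- and B-type horizontal cells and some ganglion cells. Calbindin labels the A type and some amacrine cells.

3. Add Brn3a for ganglion cells, and measure thickness with DAPI to detect general tissue loss.

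4. Tally each class separately by position and shape, finding horizontal cells at the outer edge of the inner nuclear layer. A pooled count can conceal the disappearance of a sparse class.

5. Calculate loss as 1 − (treated density / control density), using cells per millimeter and animals as replicates. Set each loss beside the starburst loss. With only a few animals, losing a quarter of a class can miss significance, so a negative test does not establish sparing.

6. Check any unexpected loss with a second marker, since living cells may simply express less of the first.

7. Word the conclusion to fit the counts. If another class is substantially depleted, or horizontal cells were never counted, attribute changes in waves and segregation to the treatment. The animals still show how disrupted retinal circuitry affects wiring, but a starburst requirement needs an independent, more selective manipulation.

Evidence for horizontal cell loss is limited, and its mechanism and effect on waves are unknown. Repeat these counts for each new conjugate or injection age.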